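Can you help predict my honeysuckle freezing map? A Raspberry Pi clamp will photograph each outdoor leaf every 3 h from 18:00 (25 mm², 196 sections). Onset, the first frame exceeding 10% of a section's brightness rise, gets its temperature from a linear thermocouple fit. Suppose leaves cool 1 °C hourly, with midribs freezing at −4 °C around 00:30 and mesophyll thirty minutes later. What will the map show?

I'll start with what optical freezing maps rely on. The tissue must change brightness when it freezes, and frames must fall between the events being distinguished. Honeysuckle should satisfy the first condition. The second is easily met for a leaf cooled under a camera firing every few seconds, but I need to check it for this outdoor schedule.

Your frames fall at 18:00, 21:00, 00:00, 03:00 and 06:00. At midnight the leaf is at −3.5 °C and nothing has frozen. The midrib freezes at 00:30 and −4 °C, and the mesophyll follows at 01:00 and −4.5 °C. The next photograph comes at 03:00, when both have been frozen for at least two hours and the leaf has reached −6.5 °C. Every section therefore first exceeds its 10% threshold in the same frame. The thermocouple fit only converts that frame's time into a temperature, so it cannot recover the order, and neither can finer sections or a lower threshold.

Could latent heat distort the fit? Freezing will briefly warm the leaf, but a thin leaf sheds that heat quickly relative to a whole night's record. I would roughly expect a shift of tenths of a degree at most, shared by all sections, so it would not create a pattern.

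I expect an essentially uniform map, with all 196 sections assigned an onset at 03:00 and about −6.5 °C. That is 2.5 °C too cold for the midrib and 2 °C too cold for the mesophyll, and it would falsely suggest simultaneous freezing. To see the midrib lead, I would photograph about once a minute, at least from when the leaf nears 0 °C. That puts about thirty frames between the two events and should resolve their 0.5 °C difference.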